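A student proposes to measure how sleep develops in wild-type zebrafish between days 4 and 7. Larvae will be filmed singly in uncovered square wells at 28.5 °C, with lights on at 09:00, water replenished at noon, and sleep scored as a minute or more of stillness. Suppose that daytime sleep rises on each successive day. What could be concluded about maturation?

Model answer: Age increases here together with time spent in the apparatus, so anything that the housing does repeatedly can pass for development. In any small, uncovered volume, evaporation concentrates what is dissolved, and replenishment suddenly dilutes it. Restoring the level each day does not keep conditions constant.

The oldest larvae will also have endured the most salt swings and interruptions. Behaviour is reportedly weaker and shorter-lived in refilled plates, and salinity is a likely, though untested, reason. Because a sluggish larva accumulates motionless minutes, the expected error is towards too much sleep late in the run. The rise might be developmental, but this design cannot show how much of it is.

The student should record in a sealed plate. Although this looks likely to starve them of oxygen, larvae of these ages show no evident harm. On the evening of day 4, fill each well to the rim, about 650 µL, dry the rims, and press down clear optical adhesive film. Set movement thresholds with the film on, and add nothing until the end. Load spare larvae, because wells with trapped bubbles can track badly and must be excluded, as must any that leak. Only then should sleep be compared across days.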